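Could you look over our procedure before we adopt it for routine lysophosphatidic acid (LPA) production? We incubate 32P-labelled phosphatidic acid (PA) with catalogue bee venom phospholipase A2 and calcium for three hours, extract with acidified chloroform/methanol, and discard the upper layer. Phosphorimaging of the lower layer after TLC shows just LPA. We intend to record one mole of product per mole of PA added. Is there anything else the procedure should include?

Your image is formed only by molecules that both entered the lower layer and kept their phosphate. Bee venom preparations can dephosphorylate some LPA, sending label into the layer you discard and leaving invisible monoglyceride in the one you keep. Recording one mole per mole could thus overstate your product and overlook an impurity.

Support for this is qualitative, comes from a PA analogue and only implies a phosphatase, so qualify each enzyme lot yourself.

1. Sample a pilot digest and a no-enzyme control over time, counting the input and both layers.

2. Back-extract the upper layers with butanol so that escaped LPA is not scored as phosphate.

3. Subtract control phosphate counts from digest phosphate counts and divide by input to obtain the fraction dephosphorylated.

4. Chromatograph the lower layer in hexane/diethyl ether/acetic acid (60:40:1) against monoglyceride, diglyceride and fatty acid, detecting with primuline.

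5. If monoglyceride builds up, reduce the time or enzyme, purify by preparative TLC and stain again.

Record yield from a phosphate assay of the recovered LPA.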